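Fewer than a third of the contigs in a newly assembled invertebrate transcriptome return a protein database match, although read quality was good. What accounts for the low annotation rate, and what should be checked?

A match rate below a third is common and usually reflects what is being counted. De novo assemblies contain many short, weakly expressed contigs representing UTRs, noncoding RNA and intronic fragments, none of which will match a protein. Many invertebrates are also poorly represented in databases.

Check the following, in order:

1. Run BUSCO with the closest lineage set. Completeness around 90% suggests a sound assembly, while many fragmented or missing genes point to reassembly, deeper sequencing or more tissues.
2. Recalculate the rate using one representative per gene, with a TransDecoder ORF of at least 100 amino acids and expression above about 1 TPM. A large rise means that short and noncoding contigs were diluting it.
3. Broaden the search. Swiss-Prot alone is too narrow, so use DIAMOND blastx in very sensitive mode against UniRef90 and related species' proteomes, with an E-value cutoff of 1e-5.
4. Search the remaining proteins with InterProScan, since domain profiles detect more distant homology.
5. Screen unmatched contigs against nucleotide and rRNA databases, removing sequences from food, symbionts and parasites.

If BUSCO is good and most long, expressed ORFs match, proceed and report both rates. Keep the unmatched ORFs, as some may be lineage-specific genes.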